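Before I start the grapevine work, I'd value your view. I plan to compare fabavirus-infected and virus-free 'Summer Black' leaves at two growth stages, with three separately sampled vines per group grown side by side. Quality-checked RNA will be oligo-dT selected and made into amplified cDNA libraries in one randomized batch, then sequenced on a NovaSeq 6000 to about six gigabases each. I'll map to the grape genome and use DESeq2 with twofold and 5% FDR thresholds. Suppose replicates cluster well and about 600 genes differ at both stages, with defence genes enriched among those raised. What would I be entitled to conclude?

Oligo-dT selection captures polyadenylated RNA, and amplification favours some fragments over others according to length and GC content. Could that manufacture your differences? DESeq2 compares each gene with itself across samples, so those biases largely cancel when good RNA goes through one randomized batch. To produce hundreds of twofold changes at both stages, they would have to track infection status, and nothing here suggests they would. Fabavirus RNA is polyadenylated and may take up some reads, but those will not map to grape, and normalization handles the difference in depth. Six gigabases is ample for reasonably expressed genes.

So I would take the result at face value. You could conclude that fabavirus infection in 'Summer Black' is associated with at least roughly twofold changes in about 600 leaf genes at both stages, with defence genes overrepresented among those raised. That supports a sustained host defence response, although it does not show that the defence restricts the virus. With three vines per group, subtler changes will have gone uncounted.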